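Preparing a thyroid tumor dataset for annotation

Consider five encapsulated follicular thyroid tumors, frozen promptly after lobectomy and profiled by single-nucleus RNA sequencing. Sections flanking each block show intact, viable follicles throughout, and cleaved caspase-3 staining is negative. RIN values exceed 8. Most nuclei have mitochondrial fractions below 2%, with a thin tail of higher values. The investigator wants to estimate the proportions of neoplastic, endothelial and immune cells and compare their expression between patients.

A hasty annotation of the unfiltered matrix would count debris and doublets as cells, and could present cytoplasmic contamination as a tumor cell state. Quality control must come first, and its strictness depends on the tissue.

In necrotic cancers, such as anaplastic thyroid carcinoma, cells dying within the patient can produce mitochondria-rich nuclear profiles. A strict limit can then remove much of the malignant population, which justifies a provisional ceiling near 50% and further investigation. Here, the flanking sections are viable throughout and show no apoptosis. The thin tail is best read as material carried over during isolation, and conventional filtering is appropriate.

1. Confirm that each block meets the preferred RIN of 7 or more, as these do.
2. Correct ambient RNA, since abundant transcripts such as thyroglobulin can otherwise appear in unrelated cells. Remove doublets from each library.
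3. Set floors near 500 UMIs and 300 genes, adjusting them after viewing each library's distributions.
4. Obtain the mitochondrial percentage as 100 × mitochondrial UMIs / total UMIs, and discard profiles above about 5%. A cleanly isolated nucleus should carry very little mitochondrial RNA.
5. Record the loss per sample. It should be small, and an unusually large loss calls for a look at that preparation.
6. Normalize with SCTransform and cluster. Examine the unintegrated result first, because neoplastic cells can differ between patients for biological reasons.
7. Assign identities from lineage markers, using inferred copy number where it is informative. Remove low-complexity clusters that have no recognizable lineage.

The investigator can then divide each cell type's count by the total retained from that tumor and proceed to the expression comparisons. Nothing in these specimens calls for recovering the excluded tail.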